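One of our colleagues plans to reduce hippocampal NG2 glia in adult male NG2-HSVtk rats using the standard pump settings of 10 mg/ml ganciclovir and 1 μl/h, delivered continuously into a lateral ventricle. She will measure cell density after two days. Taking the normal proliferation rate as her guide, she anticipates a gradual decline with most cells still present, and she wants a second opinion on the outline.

Her forecast is far too mild. Fewer than one in a hundred NG2 glia divide in resting tissue, but that does not restrict losses once killing is underway. In these animals, two days at those settings eliminates more than 99% from the hippocampus, with extensive neuronal injury. Outcomes vary from lab to lab, so she should run drug and vehicle in transgenic littermates and compare day-two NG2+/Olig2+ densities on the cannula side. Requiring Olig2 keeps pericytes out. I would approve the outline once it assumes near-total removal and includes that check.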